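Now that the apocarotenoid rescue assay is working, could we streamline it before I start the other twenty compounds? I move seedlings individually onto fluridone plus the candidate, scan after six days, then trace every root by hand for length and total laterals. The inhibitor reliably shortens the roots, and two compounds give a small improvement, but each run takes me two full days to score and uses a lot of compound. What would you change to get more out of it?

I would screen on primary root growth alone, since that is your reliable phenotype, and save full tracing for hits. Mark the tips at transfer, scan on days two and four, and measure only the new growth with a segmented line in Fiji. Rank on day two, because rescue can fade by day three. Keep the scans and glance over them for branching rescue, which length could miss.

To save compound, pour 5 to 8 ml per well in rectangular four-well plates, checking that the roots have room. Germinate on 100 µm nylon mesh strips so you can move a row at once. Try the format and timing with your two weak hits and 20 µM retinal, a likely positive control, first, because mesh can alter exposure.

Start at 0.1, 1 and 10 µM, with about five seedlings in each of three wells on separate plates, treating wells as replicates. Include solvent and fluridone-only controls in every run, and keep volatile candidates such as β-cyclocitral in their own plates.

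Before scaling up, titrate fluridone to the lowest dose that roughly halves growth, since badly bleached seedlings may be beyond rescue by any one apocarotenoid. Retest hits with and without fluridone to distinguish rescue from general growth promotion, then use SmartRoot for day-four lateral counts and root lengths above and below the mark, comparing each zone with controls. In Arabidopsis, fluridone can add laterals on pre-existing root while suppressing them on new growth, so totals can hide both effects.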